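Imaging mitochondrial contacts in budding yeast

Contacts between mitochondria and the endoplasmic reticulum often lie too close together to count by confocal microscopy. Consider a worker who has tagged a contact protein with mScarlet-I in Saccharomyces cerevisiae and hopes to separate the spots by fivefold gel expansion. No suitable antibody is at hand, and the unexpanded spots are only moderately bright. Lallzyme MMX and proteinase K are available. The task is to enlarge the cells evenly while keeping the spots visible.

Most workers would begin by minimizing proteinase K and adding a protease inhibitor during wall removal. Together, these precautions can defeat expansion. Lallzyme carries a weak protease that appears to share the work of homogenization when proteinase K is scarce. Treat the two digestions as one dose, and protect the tag through detergent timing and radical scavenging.

1. Fix for 10 minutes in 3.2% paraformaldehyde with 0.1% glutaraldehyde. Wash in PBS, then twice in citrate/phosphate buffer, pH 5.8, containing 1.2 M sorbitol.
2. Incubate about 6 OD units in 1 ml of that buffer with 100 mg/ml Lallzyme for two hours at 30°C. **Use no inhibitor, and no detergent before or during this step.** Confirm the dose for your lot, since 10 mg/ml is also used.
3. Wash twice in PBS with 1.2 M sorbitol, anchor overnight in that buffer with 0.1 mg/ml Acryloyl-X, and wash again.
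4. Polymerize the gel with **0.05% fresh glutathione**. Higher amounts soften it or prevent setting.
5. Assay proteinase K on casein, reading released tyrosine with Folin reagent at 660 nm against tyrosine standards. Divide the target dose by the active fraction.
6. Digest at 3 U/ml effective activity for 30 minutes at 37°C in 50 mM Tris, pH 7.5, 1 mM EDTA, 0.2% Triton X-100 and 1 M NaCl. Expand in water.

Cell width and nuclear diameter should both increase about fivefold. Abnormal constrictions point to residual wall, small cells at the gel bottom to insufficient proteolysis, and fuzzy borders to uneven expansion. Expect to lose roughly half the fluorescence, and locate excess losses by measuring tagged anaphase spindle poles after each step.

These conditions come from fission yeast, where the evidence for the inhibitor effect is only qualitative. For budding yeast, check an aliquot with PMSF and titrate to the lowest proteinase K dose giving uniform expansion. Repeat the titration whenever wall digestion changes.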